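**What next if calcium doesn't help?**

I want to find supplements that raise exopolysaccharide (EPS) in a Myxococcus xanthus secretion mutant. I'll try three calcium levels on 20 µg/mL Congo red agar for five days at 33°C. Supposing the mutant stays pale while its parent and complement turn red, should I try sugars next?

**Best answer**

Every condition you propose includes continuous exposure to the detector. Measurement can itself injure an already vulnerable organism. Frequent light flashes used to monitor photosynthesis can inhibit chilled plants and imitate cold damage, possibly by overloading them.

Your mutant's vulnerability may be its envelope. If dye restricts its growth, you could spend months trying to restore EPS that was never missing.

Even 20 µg/mL Congo red can inhibit envelope mutants with normal EPS, and complementation also restores resistance. So next, plate tenfold dilutions of all three strains with and without dye, in triplicate. Stain separate plates with calcofluor white (50 µg/mL) and trypan blue (20 µg/mL). If mutant survival drops but those stains look normal, report dye sensitivity with no detectable EPS defect.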